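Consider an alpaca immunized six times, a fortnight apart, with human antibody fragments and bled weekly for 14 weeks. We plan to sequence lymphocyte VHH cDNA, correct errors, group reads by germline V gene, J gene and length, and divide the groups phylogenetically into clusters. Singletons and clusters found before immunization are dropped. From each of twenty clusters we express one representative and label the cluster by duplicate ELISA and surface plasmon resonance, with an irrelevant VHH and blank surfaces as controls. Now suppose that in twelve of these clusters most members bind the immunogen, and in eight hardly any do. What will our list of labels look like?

We would expect about twelve clusters to be labelled as binding and about eight as non-binding, with the labels falling on the right clusters. Members of a cluster should largely descend from one B cell and share much of the CDR3 loop that dominates recognition, so one member is a reasonable guide to its relatives.

What could undo this is that each label rests on a single sequence. We might pick a member that has lost binding through somatic mutation, or a rare binder in an otherwise inactive cluster, and duplicate assays would simply confirm that unrepresentative choice. For this to spoil the list, however, the clusters would have to be thoroughly mixed, and we have supposed that they are not. As a rough illustration, if 90% of members bind in the twelve and 2% in the eight, random picks would give about one missed cluster and usually no false positives. A smaller majority would mean a few more misses. Correcting errors and dropping singletons also make us less likely to express a sequence that never existed in the animal, while agreement between two assays, with their controls, guards against mistaking stickiness for binding.

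The straightforward expectation therefore holds. Our list should show close to twelve binding clusters and eight non-binding ones, with any occasional mistake most likely being a binding cluster labelled negative.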